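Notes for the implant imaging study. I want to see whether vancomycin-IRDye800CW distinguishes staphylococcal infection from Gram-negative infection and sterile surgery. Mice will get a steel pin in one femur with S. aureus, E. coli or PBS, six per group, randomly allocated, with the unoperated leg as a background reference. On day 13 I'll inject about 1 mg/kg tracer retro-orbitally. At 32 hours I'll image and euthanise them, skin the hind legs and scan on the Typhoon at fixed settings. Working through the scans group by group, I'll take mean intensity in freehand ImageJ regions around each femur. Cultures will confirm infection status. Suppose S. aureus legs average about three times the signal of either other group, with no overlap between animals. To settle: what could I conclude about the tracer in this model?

Vancomycin targeting relies on accessible D-Ala-D-Ala in a Gram-positive cell wall, and it is most straightforward with growing bacteria in well-perfused tissue. Your day-13 infection will include biofilm and bone, where delivery is poorer. Still, slow-growing S. aureus retains binding sites, and 32 hours allows time for penetration and clearance of free tracer. Poor access would reduce your contrast, so it cannot explain a positive result. E. coli excludes the conjugate with its outer membrane, making it a suitable comparator.

The method also assumes that unbound dye leaves the tissue. S. aureus may cause more swelling and bone damage than E. coli, allowing some passive retention. However, that would have to produce a threefold excess after a long washout, over both an operated leg and another infected leg. Provided your cultures show that E. coli persisted, binding is much the likelier main cause. The unoperated leg will reveal differences in injection or clearance.

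Freehand regions work best on objects with clear edges, whereas fluorescence around a femur is diffuse, and you will know the group as you draw. Tighter outlines could raise the mean, but ordinary boundary choices would shift it by roughly tens of percent. Creating a threefold gap with no overlap would require outlining hot spots in one group and much dark tissue in the others. With fixed scanner settings and regions following the femur, that is implausible, and a standard region applied to the saved scans would easily confirm it.

You could conclude that, at this dose and time, the tracer distinguishes established S. aureus implant infection from E. coli infection and sterile surgery in these mice, consistent with its Gram-positive targeting. The Typhoon result applies to skinned legs, so detection through skin rests on your live images. Other Gram-positive bacteria would be expected to bind it too.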